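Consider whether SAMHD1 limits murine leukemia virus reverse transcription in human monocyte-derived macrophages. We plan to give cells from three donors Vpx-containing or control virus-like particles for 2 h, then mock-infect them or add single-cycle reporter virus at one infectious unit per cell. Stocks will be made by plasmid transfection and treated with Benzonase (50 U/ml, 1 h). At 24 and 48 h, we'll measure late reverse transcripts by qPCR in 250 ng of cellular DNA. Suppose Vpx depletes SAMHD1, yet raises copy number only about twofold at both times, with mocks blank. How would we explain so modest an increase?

Suppose the conclusion that SAMHD1 barely restricts this virus proved wrong, despite good depletion and blank mocks. The unchecked step would be the assumption that every late-product template was made inside a macrophage. The transfected vector plasmid carries the same sequence, and mocks receive no reporter stock, so they cannot reveal its carryover.

The scale matters. Roughly 40,000 cells supply 250 ng of DNA, and they receive about as many infectious units, of which only some will complete reverse transcription. Transfection uses roughly 10^11 plasmid copies per ml of medium, against perhaps 10^6–10^7 infectious units harvested. Even if medium changes and Benzonase remove 99.99%, plasmid could still equal or exceed the infectious dose. DNA protected in transfection complexes, vesicles or virions escapes digestion, and macrophages readily take up such material.

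That background would enter both arms and compress the ratio. For illustration, 100 genuine copies rising to 1,100 becomes 1,000 rising to 2,000 when 900 background copies are added. An elevenfold effect then reads as twofold. Background need only match the genuine control signal to turn threefold into twofold, which is quite plausible where reverse transcription is poor. Agreement between 24 and 48 h does not exclude persistent input DNA.

A biological ceiling is also possible, since dNTPs may remain suboptimal after depletion. However, the virus's need for mitosis mainly blocks nuclear access, and does not by itself explain a small change in late transcripts.

The first explanation to test is therefore input DNA masking a larger effect, and twofold should be treated as a probable lower bound. Parallel infections with an effective reverse transcriptase inhibitor, such as high-dose AZT, are needed in both arms, together with a sample taken just after inoculation. Only if the increase remains twofold after subtracting inhibitor-resistant copies should it be attributed to modest restriction.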